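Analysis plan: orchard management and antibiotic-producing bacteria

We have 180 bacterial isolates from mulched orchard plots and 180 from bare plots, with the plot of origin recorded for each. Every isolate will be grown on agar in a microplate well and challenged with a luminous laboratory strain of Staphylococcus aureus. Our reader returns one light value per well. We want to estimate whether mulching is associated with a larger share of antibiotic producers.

The usual approach is to overlay the reporter in agar and count dim wells, which can distort both proportions. Hydrophobic antibiotics appear to diffuse too poorly through agar to reach the wall, where survivors form a glowing rim. Even 1% of normal light can be ten to a thousand times background. Plots rich in such producers would look poor, while plots rich in strong competitors would look productive. We will therefore add the reporter in broth and count only wells that reach background.

1. Grow isolates in triplicate on 100 µL of agar in black plates for seven humid days at 30°C, keeping a reporter-free replica.
2. Subculture overnight reporter 1:100 in LB at 37°C to an OD600 of 0.4. Adjust to 5 × 10^7 CFU/mL, dilute 1:100 in nutrient broth, and add 100 µL per well.
3. Include reporter-only wells, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer.
4. Incubate humidified at 30°C. Read at 24 hours, and at 48 for slower producers.
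5. Call hits at or below blank mean + 4 × blank SD, checking that this separates the known strains. Raising the cutoff mostly admits competitors.
6. Require Z′ above 0.5, where Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean). Image a plate for rims and flag inconsistent replicates.
7. Serially dilute the reporter to learn how many living cells could pass as dark.
8. Confirm hits by inhibition zones, test extracts in broth when zones are absent, and check for strong acidification.
9. Calculate the confirmed fraction for each plot and compare managements, using plots as the replicates.

These fractions will omit weak producers and say nothing about potency. Validation of the format is limited, so the known strains must classify correctly before we interpret any difference.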